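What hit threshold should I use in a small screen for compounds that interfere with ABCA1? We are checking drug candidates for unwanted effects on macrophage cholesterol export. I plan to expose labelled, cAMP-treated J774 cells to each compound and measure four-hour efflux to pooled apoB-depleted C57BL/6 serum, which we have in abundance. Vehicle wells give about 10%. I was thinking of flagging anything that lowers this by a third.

That threshold could miss a complete ABCA1 blocker. With mouse serum, the transporter probably contributes about 1 of your 10 percentage points, so full inhibition would leave about 9%. Your cutoff assumes a large share, as one might expect from human serum, and would tend to flag compounds acting on something else.

Measure your window first, because the expected range of 0-2 points is not widely established. Incubate labelled cells for 16-18 hours with or without 0.3 mM cpt-cAMP. Test your pool and lipid-free apoA-I on both, in triplicate or more. For each acceptor, the window is blank-corrected percent efflux with cAMP minus that without. Its standard error is sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. Ordinary well scatter can make this nearly half the serum window.

If the window is that narrow, screen with apoA-I, whose efflux should climb severalfold on induction. Calculate inhibition as 100 × (1 − compound window / vehicle window), set the cutoff from vehicle variability, and check hits for loss of cell viability.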